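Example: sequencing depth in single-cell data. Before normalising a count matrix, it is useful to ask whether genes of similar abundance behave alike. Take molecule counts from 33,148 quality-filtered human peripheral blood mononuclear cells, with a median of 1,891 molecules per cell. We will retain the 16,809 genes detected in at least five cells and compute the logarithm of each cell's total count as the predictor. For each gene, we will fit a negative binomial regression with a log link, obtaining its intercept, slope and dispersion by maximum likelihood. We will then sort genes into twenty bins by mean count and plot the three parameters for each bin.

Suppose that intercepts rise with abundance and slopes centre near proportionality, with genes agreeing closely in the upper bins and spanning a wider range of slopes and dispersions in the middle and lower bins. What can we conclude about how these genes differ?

Only a fraction of each cell's transcripts survives capture, reverse transcription and sequencing, so most genes reach your matrix as zeros and occasional ones. Despite 33,148 cells, a gene averaging 0.01 counts supplies only about 330 molecules, and your filter admits genes with five.

Could sampling alone then produce the spread? Assuming a standard deviation of 0.5 in natural log depth, the slope's standard error is roughly 0.1 with 330 molecules and 0.6 with ten, against about 0.01 for abundant genes. Dispersion fares worse, because it depends on the few cells holding two or more copies. Genes with identical true slopes and dispersions would therefore fan out just as you describe.

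You can conclude that counts scale roughly with depth and that abundant genes behave alike, while rising intercepts largely restate abundance. The wider spread lower down is probably mostly estimation noise and does not establish that those genes differ more. Simulate counts using shared slopes and dispersions with your observed depths, refit, and compare the spread, or check whether deviations reproduce between random halves of the cells. For normalisation, smooth the parameters across genes of similar abundance.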